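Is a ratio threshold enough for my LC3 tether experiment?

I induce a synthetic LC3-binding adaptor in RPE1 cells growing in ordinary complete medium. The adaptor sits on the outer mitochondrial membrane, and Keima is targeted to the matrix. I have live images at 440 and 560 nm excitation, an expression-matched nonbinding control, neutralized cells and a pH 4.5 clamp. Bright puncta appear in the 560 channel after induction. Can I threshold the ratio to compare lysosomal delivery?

Yes. Thresholding becomes doubtful when the cargo changes the compartment that receives it. Forcing lipid droplets into lysosomes can weaken acidification and provoke exocytosis, so those experiments need a pH-independent count and an export check. Even there, the evidence comes mostly from engineered cell lines.

Your adaptor and reporter are on mitochondria, and the cells are in ordinary medium. You are not driving stored fat into lysosomes, and using a tether is no reason in itself to expect that problem. Go ahead with the standard mitophagy analysis.

1. Confirm that all images share the same acquisition settings and that neither channel is saturated. Keep using live cells, since fixation destroys the pH gradient.
2. Subtract background from each channel. Build the mask from their sum, so that it includes both the mitochondrial network and the acidic puncta.
3. Calculate R = I560/I440 within the mask, excluding pixels too dim to give a stable ratio.
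4. Set a cutoff above the neutralized distribution, for example at its 99th percentile. Confirm that the pH 4.5 sample lies well above it, then keep it fixed for all conditions.
5. For each cell, divide the area above the cutoff by the total masked area. This is your mitophagy index.
6. Compare the active adaptor with the nonbinding control at the same time after induction. Show the per-cell distributions, and use independent experiments as the replicates for statistics.
7. Inspect a few overlays to make sure that the positive pixels correspond to puncta and that debris or channel misalignment is not being scored.

Report the result as the fraction of mitochondrial Keima area in acidic compartments at that time. A rise over the matched control supports increased delivery to lysosomes, and you need no enclosure correction or triglyceride assay to draw that conclusion.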